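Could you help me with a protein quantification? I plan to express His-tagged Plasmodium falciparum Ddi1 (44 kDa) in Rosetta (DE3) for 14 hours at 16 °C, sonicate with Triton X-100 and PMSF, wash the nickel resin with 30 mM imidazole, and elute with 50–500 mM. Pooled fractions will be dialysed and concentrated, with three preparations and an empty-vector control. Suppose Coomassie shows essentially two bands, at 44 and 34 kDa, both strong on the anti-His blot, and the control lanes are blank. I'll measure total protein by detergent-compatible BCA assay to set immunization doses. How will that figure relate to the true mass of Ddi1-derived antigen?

Your BCA figure should be a good estimate of total Ddi1-derived antigen. The 34 kDa band might look like a contaminant, but it carries the His tag and is absent from the empty-vector control, so it is almost certainly cleaved or truncated Ddi1. Both bands therefore count towards the mass you want, although the figure will exceed that of full-length protein alone. Thorough dialysis removes the imidazole, and the assay tolerates residual Triton. That leaves the usual difference in colour yield between your protein and the BSA standard, roughly 10–20%, which is acceptable for immunization. Blank with the final dialysis buffer and set doses from the measured value.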